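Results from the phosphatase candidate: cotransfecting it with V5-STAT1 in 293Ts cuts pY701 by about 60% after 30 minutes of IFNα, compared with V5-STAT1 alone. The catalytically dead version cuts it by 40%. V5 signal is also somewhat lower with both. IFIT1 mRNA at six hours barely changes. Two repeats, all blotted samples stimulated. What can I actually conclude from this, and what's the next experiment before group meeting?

You can conclude that both constructs lower the pY701 signal, but not yet that the candidate dephosphorylates STAT1. The dead version reproduces most of the effect, total V5 falls too, and two repeats cannot establish that 60% differs from 40%.

I'd consider these explanations, likeliest first:

1. There is less STAT1 to phosphorylate. A second plasmid often lowers expression of the first. Requantify your existing blots as pY701 over V5, using unsaturated exposures. If the difference disappears, abundance explains it. In future, match total DNA with an unrelated protein expressed from the same promoter.
2. The candidate inhibits without catalysis, through binding or overexpression stress. An effect that survives normalization at low doses of both constructs would support specific inhibition.
3. Catalysis contributes. Wild type should then consistently outperform the mutant at equal expression. Check your mutation too, since some retain activity or trap substrate.

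Before group meeting, I'd drop V5-STAT1 and read the endogenous protein, which removes the cotransfection problem. In six-well plates, transfect control, wild type or mutant at 100 and 500 ng, made up to 1 µg total DNA. After 24 hours, harvest untreated cells and cells given 1,000 U/ml IFNα for 30 and 90 minutes. Blot for pY701, total STAT1, the candidate and a loading control, aiming for three independent repeats. Confirm roughly 80% transfection with GFP, because untransfected cells dilute the effect. If you keep V5-STAT1, use less and include untreated lanes. Overexpression alone can sometimes produce pY701, so stimulated lanes cannot tell you whether the signal you lost was induced by IFNα.

If wild type wins, stimulate for 30 minutes, add 1 µM ruxolitinib and sample at 0, 15, 30 and 60 minutes. Faster decay points to STAT1 dephosphorylation rather than upstream inhibition.

The flat IFIT1 gives no evidence of a functional effect, but may reflect saturation or untransfected cells, so retry at two to three hours with less IFN. For now, your slide can say, "Both constructs reduce pY701 signal; catalytic dependence is unresolved."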